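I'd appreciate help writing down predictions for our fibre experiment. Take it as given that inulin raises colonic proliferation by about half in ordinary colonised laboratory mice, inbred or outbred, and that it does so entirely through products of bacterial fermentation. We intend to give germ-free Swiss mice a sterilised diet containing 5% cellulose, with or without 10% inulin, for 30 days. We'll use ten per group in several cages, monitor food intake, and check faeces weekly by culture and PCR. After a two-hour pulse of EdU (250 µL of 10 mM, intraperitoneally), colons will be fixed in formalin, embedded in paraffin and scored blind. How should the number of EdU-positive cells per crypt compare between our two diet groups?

Mice cannot digest inulin themselves, and germ-free animals have no bacteria to ferment it, so the products that drive the extra proliferation will be missing. Using Swiss mice would complicate the interpretation only if they were unresponsive even when colonised, but your premise covers both outbred and inbred mice. Both diets contain cellulose, and your intake records and weekly faecal checks cover unequal feeding and contamination. The two-hour pulse will label S-phase cells in the lower crypt in both groups.

Provided the mice stay germ-free, predict about the same number of EdU-positive cells per crypt on both diets, a ratio near 1.0, compared with about 1.5 in colonised mice.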